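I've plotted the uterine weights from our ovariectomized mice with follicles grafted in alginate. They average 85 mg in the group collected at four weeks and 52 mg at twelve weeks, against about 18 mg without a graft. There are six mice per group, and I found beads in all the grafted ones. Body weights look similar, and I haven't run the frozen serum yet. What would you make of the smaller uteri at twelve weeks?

The grafts are probably making less estrogen by twelve weeks, though uteri nearly three times control weight suggest they still work. I'd consider three explanations.

1. Follicle depletion is likeliest, as a grafted cohort matures without replacement. Count healthy follicles in sectioned beads, and include more primordial and primary follicles next time if few remain.
2. Cycle stage can shift uterine weight about twofold, enough to explain this with six mice. Check individual weights and uterine histology, and time future collections by smears.
3. Overgrowth or stiff alginate may restrict follicles. Fibrosis calls for purer alginate, and stalled growth for a softer gel.

Run FSH first, then AMH if serum allows, since mouse estradiol immunoassays are unreliable at low levels. Higher FSH at twelve weeks supports graft decline, while equally suppressed FSH favors cycle stage.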